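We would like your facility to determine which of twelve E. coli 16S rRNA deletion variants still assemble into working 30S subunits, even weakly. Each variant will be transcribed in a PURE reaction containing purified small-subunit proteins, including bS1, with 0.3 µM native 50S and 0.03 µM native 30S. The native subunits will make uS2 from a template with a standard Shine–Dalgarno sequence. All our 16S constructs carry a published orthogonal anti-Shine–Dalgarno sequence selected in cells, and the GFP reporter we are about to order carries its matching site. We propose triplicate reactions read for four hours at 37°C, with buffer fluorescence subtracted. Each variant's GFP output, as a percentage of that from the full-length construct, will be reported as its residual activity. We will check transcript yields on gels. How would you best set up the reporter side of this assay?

Since you care about weak activity, the reporter has to distinguish a little translation by your variant from none. Buffer subtraction removes the optical background, and GFP maturation should matter little over four hours, since every construct makes the same protein. Your gels will expose poor transcription. None of this tells you which subunits made the GFP, though, and every tube contains working native 30S.

Can those subunits read your reporter? The orthogonal pair was selected in cells, where thousands of messages compete for native ribosomes. In your reaction, the only competing message encodes uS2. Shine–Dalgarno pairing also helps initiation without being essential, and bS1 can recruit a message through an accessible, AU-rich leader. So I would expect some leakage, although reports vary from lab to lab, and in some it is undetectable. The native concentration of 0.03 µM sounds low, but assembly from freshly transcribed, unmodified rRNA is inefficient, and a damaged variant may yield far fewer active subunits than that. Your 50S preparation may carry in additional 30S, too.

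Suppose native subunits give 20 fluorescence units and the full-length construct adds 80. A completely dead variant would then score 20 percent, with tight triplicates and a good transcript band. You could conclude that all twelve deletions are tolerated when none is. I cannot predict the actual leakage, but even a few percent would resemble the weak activity you want to find. Leaving out native 30S would remove your means of starting uS2 synthesis, so the selectivity has to come from the reporter.

I would therefore order three or four reporters that keep the matching site but differ in flanking sequence and spacing. Test each in the complete reaction, with and without full-length 16S template, and choose the best ratio. Then run your variants alongside a decoding-inactive 16S carrying the same orthogonal sequence, which measures native translation under a comparable transcriptional load. Subtract that signal from both variant and full-length values before taking percentages, and call a variant active only when it exceeds that background beyond replicate scatter.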